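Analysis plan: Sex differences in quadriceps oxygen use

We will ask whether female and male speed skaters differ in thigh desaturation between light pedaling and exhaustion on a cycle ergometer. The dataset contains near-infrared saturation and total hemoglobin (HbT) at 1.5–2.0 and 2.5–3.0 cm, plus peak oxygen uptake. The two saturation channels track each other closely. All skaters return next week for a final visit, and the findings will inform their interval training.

At that visit, we will measure everyone's probe-site adipose thickness, because thicker fat could masquerade as a sex difference. Unlike pigment, fat does not cancel in multi-distance measurements, and it can shrink both channels' falls while preserving their agreement. For each channel, we will fit fall = a + b × thickness, then add sex and fitness, reporting confidence intervals. A negative b supports dilution, and higher HbT at the longer separations suggests layering. If thickness barely overlaps between sexes, we will report that the effects cannot be separated. Adjustment will not recover absolute muscle saturation.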